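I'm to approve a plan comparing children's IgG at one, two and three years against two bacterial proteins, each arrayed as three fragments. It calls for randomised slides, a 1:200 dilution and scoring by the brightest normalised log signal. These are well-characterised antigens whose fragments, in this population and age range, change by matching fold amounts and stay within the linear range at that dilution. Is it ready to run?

I pause at having the top value stand in for a whole group over time. That goes wrong when the top member stalls and the others carry on, since their progress never reaches the score. An immunodominant fragment that plateaus early could make a maturing antibody response look static in just this way.

For that to happen, though, the fragments must follow different trajectories. These change by matching factors, so on a log scale they trace parallel lines, and none meets the assay's ceiling. The brightest will sit a constant distance above the average, and that distance cancels when I subtract one age from another. Either score would give me the same trend.

I'll approve the plan unchanged, with each protein scored by its brightest fragment at all three ages.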